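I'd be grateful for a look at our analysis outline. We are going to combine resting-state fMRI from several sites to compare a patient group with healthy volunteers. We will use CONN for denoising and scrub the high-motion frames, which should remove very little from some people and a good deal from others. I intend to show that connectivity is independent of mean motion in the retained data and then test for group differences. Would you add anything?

Yes, add two measures of data loss. Your mean excludes the scrubbed frames, and connectivity can look independent of it while varying with how many were removed. Heavy scrubbing may leave noisier or biased estimates.

1. Within each site, correlate denoised connection strengths with mean motion, scrubbed count and proportion retained. Connections among 1,000 fixed grey matter voxels will serve.

2. Permute participants for null distributions, and look for the generally accepted overlap of above 95% on each measure.

3. Exclude corrupted images, failed normalisations and anyone whose retention falls more than three interquartile ranges below the dataset-wide first quartile. Expect this to clear most failing sites, and recompute all three scores.

4. Where failure persists, try removing the lowest-retention participants singly, rechecking each time. A pass obtained by watching the score cannot independently show better data. If a few removals don't suffice, changing the denoising might help; retest afterwards.

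5. Check the combined sample, which can fail on retention despite passes at every site.

Lock these choices, then compare patients with volunteers.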